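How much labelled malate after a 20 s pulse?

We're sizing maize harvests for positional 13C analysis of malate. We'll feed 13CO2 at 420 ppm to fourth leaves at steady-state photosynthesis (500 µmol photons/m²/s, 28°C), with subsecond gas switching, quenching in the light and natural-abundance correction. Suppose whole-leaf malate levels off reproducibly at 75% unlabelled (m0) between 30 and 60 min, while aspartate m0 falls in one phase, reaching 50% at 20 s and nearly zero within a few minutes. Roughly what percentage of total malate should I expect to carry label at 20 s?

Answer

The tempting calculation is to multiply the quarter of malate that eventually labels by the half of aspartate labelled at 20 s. That gives 12.5%, but only if everything labelled by 30 min keeps pace with aspartate during the first seconds. Can the plateau tell us that? Malate outside the C4 shuttle that turns over in a few minutes would also have finished labelling by then, so even a flat, reproducible trace counts both pools together. Your pulse would reach little of the slower one, which makes 12.5% a ceiling.

Reasoning gets no further than that. It is from other people's labelling work that the fast pool in maize at moderate light is known sometimes to be less than half of what the plateau suggests. The evidence is limited and mixed, and in some leaves the difference may be small. I would plan on roughly 5% of total malate carrying label, since planning on 12.5% risks leaving you short of material.

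Before the main harvest, check your own leaves with replicates at 0, 5, 10 and 20 s. Plot percent malate m0 against percent aspartate m0, one point per sample, and fit a line. The intercept is the malate still unlabelled when aspartate is extrapolated to full labelling, so 100 minus it estimates the active percentage to set beside the plateau's 25%.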